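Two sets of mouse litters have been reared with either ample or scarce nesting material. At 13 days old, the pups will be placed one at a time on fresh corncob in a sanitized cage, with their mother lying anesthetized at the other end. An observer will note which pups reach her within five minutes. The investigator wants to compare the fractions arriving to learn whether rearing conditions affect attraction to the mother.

A pup must move before it can arrive, so P(arrives) = P(moves) × P(arrives given that it moves). Arrival reflects attraction well only when freezing does not hold down the first factor. Yet most pups may freeze on an entirely clean floor, despite their mother's scent.

Since unfamiliarity is the probable cause, raise that factor by making the whole floor familiar. For every trial, evenly combine 30 cc of the pup's soiled home bedding with 100 cc of clean corncob. Evidence for these proportions is limited, so check beforehand that most untreated pups walk off and arrive.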